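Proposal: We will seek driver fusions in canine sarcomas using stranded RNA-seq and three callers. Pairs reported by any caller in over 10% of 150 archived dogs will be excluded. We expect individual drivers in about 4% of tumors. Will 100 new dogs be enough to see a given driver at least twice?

Review: Sampling alone gives about a 90% chance, but that assumes that drivers survive an exclusion list which one program can fill by itself. In any such list, a prolific source of errors can make rare, real events seem routine. This happens with human tumors, and I suspect it could with dogs. A driver that one caller spuriously reports throughout your archive would be erased from every new dog, however many you recruited.

Before fixing the sample size, rebuild the table with the supporting callers recorded, and require agreement before considering frequency. Start with two of three callers in the same sample, for archived and new dogs alike, and apply the 10% cutoff to those counts. If a pair is frequent in only one caller, discount that vote and examine the others. Then test confirmed canine positives, leaving each dog out of the table, and use the fraction recovered in your sample size calculation.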